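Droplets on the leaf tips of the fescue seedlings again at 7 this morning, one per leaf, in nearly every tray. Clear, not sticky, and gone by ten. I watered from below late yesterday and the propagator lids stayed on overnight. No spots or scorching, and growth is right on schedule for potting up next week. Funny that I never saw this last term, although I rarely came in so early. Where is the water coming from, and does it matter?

This is guttation, and it is harmless. The water comes from inside the seedlings. At night their stomata close and they lose very little water, but the roots keep taking up salts and drawing water in after them. This builds a slight pressure that pushes sap out through pores at the leaf tip, giving one neat drop per leaf. Condensation would be scattered over the blades, and honeydew would be sticky.

Watering late and leaving the lids on gave you ideal conditions, with wet compost and saturated air. The drops disappear as the morning warms and the air dries, so it probably happened last term too, before you arrived.

There is nothing to fix, and you can pot up next week as planned. As you would for any seedlings, open the vents and then take the lids off over the few days beforehand, so that they get used to drier air. You will probably see fewer drops once you do.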